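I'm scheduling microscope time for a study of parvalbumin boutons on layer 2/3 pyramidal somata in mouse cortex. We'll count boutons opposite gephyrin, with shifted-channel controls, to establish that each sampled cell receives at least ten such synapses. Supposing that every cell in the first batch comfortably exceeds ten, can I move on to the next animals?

Your count depends on a single compulsory marker, and that kind of rule drops any true case in which the marker is too scarce to see. On these somata, gephyrin may be undetectable at 20–35% of inhibitory synapses, disproportionately small ones. Reports conflict, so anyone wanting totals or group differences should check with GABA-A receptors or ultrastructure, scoring gephyrin independently.

But you are establishing a minimum. For omissions to mislead you, they would have to push a cell below ten, and in your scenario every cell clears it regardless. Recovering missed synapses could only raise the numbers. Book the next animals, keep the same staining, and report the result as a lower bound.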